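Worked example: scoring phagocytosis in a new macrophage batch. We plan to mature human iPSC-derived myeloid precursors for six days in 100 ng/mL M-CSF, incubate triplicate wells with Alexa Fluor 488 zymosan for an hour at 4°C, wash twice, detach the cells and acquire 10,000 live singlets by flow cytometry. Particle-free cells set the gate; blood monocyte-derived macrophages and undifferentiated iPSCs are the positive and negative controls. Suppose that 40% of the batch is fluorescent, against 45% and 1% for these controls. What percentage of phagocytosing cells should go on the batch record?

The step that matters here is the hour at 4°C. Engulfment needs actin remodelling and membrane movement, which essentially stop in the cold, while receptors such as dectin-1 can still bind zymosan. Two washes won't reliably remove bound particles, and Alexa Fluor 488 is bright whether it is inside or outside the cell. Surface binding would have to be a small part of the signal for 40% to represent phagocytosis, and here it is likely to be nearly all of it. Brief warming during detachment might allow some uptake, but that would be uncontrolled.

Your controls can't expose this. The blood-derived macrophages also bind zymosan in the cold, the iPSCs largely lack the receptors, and particle-free cells only define background fluorescence.

I wouldn't enter any phagocytosis percentage from this run. You can record 40% zymosan-associated cells at 4°C, against 45% for the reference macrophages, with phagocytosis not determined. Repeat the hour at 37°C, alongside a 4°C or cytochalasin D control, and quench external fluorescence with trypan blue just before acquisition, using a compatible viability stain. Report the quench-resistant positive percentage at 37°C minus that of the matched control. If 4°C was just a typo, you still need to distinguish bound from internalised particles.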